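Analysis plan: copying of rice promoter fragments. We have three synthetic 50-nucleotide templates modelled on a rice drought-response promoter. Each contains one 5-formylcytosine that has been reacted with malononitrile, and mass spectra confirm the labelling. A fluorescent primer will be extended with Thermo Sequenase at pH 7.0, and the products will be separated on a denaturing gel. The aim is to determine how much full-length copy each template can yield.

Reactions will contain 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, and will run for two hours at 60 °C. Although the adduct reads as T in conversion sequencing, supplementing dATP would depress yield. This enzyme inserts either A or G there and pauses after A, so the mix favours G.

We will report full-length signal as a fraction of all extended primer. Because support comes from only a few short templates, we will check each for residual pausing and lower dATP:dGTP further where needed, watching for stops from dATP shortage.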